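A stimulus adequate for a strong responder may draw nothing measurable from a weak one, so that "less" is recorded as "none". When a bacterial regulator's DNA binding sites are mapped at one inducer dose, one strain can seem to lack sites found in another, probably because less of its regulator is activated. Greater induction brings some of them into view.

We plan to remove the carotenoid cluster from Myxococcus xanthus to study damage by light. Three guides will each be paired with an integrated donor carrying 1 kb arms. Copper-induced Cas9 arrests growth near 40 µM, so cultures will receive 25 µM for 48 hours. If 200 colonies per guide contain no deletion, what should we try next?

Here too, a single dose decides every verdict. The guides correspond to the binding sites, and the weaker ones risk being discarded, probably because Cas9 is scarce. Unlike the mapping experiment, though, this one cannot simply be rerun at a higher dose, since the cultures would not grow.

The solution is to shorten the exposure. Cells can survive several times the arresting concentration for one generation, and apparently inactive guides may then yield deletions. Grow them with selection and without inducer, wash, and give 200 µM copper for four hours, dropping selection for any marker that repair removes. Plate in inducer-free soft agar for five to seven days. These conditions are only a starting point, but try them on about 300 colonies per guide before redesigning.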